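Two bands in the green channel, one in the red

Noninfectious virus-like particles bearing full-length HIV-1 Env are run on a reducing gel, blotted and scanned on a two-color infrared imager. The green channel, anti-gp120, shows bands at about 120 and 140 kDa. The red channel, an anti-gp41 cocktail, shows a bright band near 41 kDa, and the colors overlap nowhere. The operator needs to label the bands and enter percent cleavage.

Entering 100% could overstate cleavage by the upper band's whole share of Env. Whatever the detector, a cocktail that lights up free gp41 can overlook gp160, and gp160 can run near 140 kDa. Label that band "probable precursor." Test a parallel membrane with a strain-matched antibody to the membrane-proximal external region, such as 2F5 at 2 µg/ml, alongside comparably loaded gp160 and Env-free particles. Weak but specific staining of only the upper band supports the label without proving it. Back it up with PNGase F digestion and lectin blots.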